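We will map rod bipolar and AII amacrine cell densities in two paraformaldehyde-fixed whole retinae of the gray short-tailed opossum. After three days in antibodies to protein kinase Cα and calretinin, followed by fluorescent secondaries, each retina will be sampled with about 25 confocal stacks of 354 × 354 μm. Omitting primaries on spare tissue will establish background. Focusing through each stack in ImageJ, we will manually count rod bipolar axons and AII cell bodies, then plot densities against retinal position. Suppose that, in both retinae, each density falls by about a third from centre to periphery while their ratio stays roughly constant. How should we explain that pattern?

The explanation depends first on whether you are counting the cells you intend. Calretinin marks AII cells in some mammals but other amacrine types in others, and omitting the primary cannot establish cell identity. To produce your pattern, though, a substantial contaminating population would have to pass as AII cells and track rod bipolar density. Your stacks let you check this directly: look for somata bordering the inner plexiform layer, with lobular appendages in its outer part and deeper dendrites among the rod bipolar terminals. Likewise, following PKCα axons to their deep terminals guards against including other labelled cells.

A shared gradient could also come from the preparation, since peripheral stretching would lower both densities and preserve their ratio. But a fall of one third requires 50% more area, or about 22% stretch in each direction relative to the centre. That is a lot for fixed retina flattened with relief cuts, provided you avoid torn edges. Uniform shrinkage would only change the absolute densities. Poor antibody penetration is also an unlikely explanation, because it should mostly affect the thicker central retina and flatten your gradient.

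With that morphology confirmed, I would read the pattern as a real, shallow gradient in which two successive stages of the rod pathway scale together. Both cell types are about 1.5 times denser centrally, and their spacing is roughly 22% wider peripherally, while the number of rod bipolars available per AII cell stays the same. This fits a nocturnal animal with modest central specialisation, and could arise from greater peripheral expansion as the retina grows. The constant ratio shows conserved numerical convergence at this stage. Actual synaptic convergence also depends on arbor overlap, and you would need rod counts to say whether pooling is constant from the photoreceptors onwards.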